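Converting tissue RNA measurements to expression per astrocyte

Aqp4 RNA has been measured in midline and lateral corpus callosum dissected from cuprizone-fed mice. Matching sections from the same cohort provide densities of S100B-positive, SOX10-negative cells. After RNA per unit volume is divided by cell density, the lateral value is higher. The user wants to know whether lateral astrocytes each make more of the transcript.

**Likely cause:** The lateral denominator may be too small. During demyelination, S100B marks almost every GFAP-positive cell at the midline, yet around a third may lack it laterally. Dividing by two thirds of the cells inflates expression per cell by half.

**Check:** Label spare sections for GFAP, S100B, SOX10 and DAPI. At fixed positions in each subregion, sort SOX10-negative cells into GFAP only (G), S100B only (S) and double-positive (B). Compare S100B coverage, (S+B)/(G+S+B), with GFAP coverage, (G+B)/(G+S+B). Neither accounts for astrocytes lacking both proteins.

**Remedy:** Rebuild both denominators with a marker that covers the two sites well and about equally, probably GFAP or locally validated ALDH1L1. For GFAP, accept a nucleus only when the surrounding signal joins a soma or emerging processes, and verify the scoring by blinded hand counts. Do not simply scale up the old counts, because the size of the shortfall is poorly established.

**If the difference remains:** Report it as RNA per marker-positive astrocyte, and confirm the denominator with an independent marker.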